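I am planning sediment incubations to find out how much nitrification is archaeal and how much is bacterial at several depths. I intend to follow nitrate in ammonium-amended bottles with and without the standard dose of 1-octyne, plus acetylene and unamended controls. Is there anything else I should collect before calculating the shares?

Collect DNA at the beginning and end of every treatment, and quantify bacterial and archaeal amoA. Even replenished octyne can leave sediment bacteria active, inflating the apparent archaeal share by different amounts at different depths. Try several doses in each layer if you can.

If bacterial amoA increases under octyne while nitrate forms, estimate the remaining bacterial activity for each layer by fitting a growth model to all its treatments together. Take shares from the modeled uninhibited rates. Without evidence of successful inhibition, report "octyne-resistant nitrification" and explain that it may include bacteria.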